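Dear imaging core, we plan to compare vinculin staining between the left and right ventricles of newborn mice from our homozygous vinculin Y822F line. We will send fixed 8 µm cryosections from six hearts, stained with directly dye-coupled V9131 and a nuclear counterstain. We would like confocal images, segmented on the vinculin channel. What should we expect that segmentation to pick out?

The usual worry with a mouse antibody on mouse tissue is secondary antibody binding to endogenous immunoglobulin, but your direct label needs no secondary.

A less obvious issue is that one antibody defines everything measured. If a chemical variant escapes it, a regional difference in modification can masquerade as a difference in abundance. In normal developing heart, V9131 misses cytoplasmic puncta of vinculin phosphorylated at Y822, possibly through a conformational effect, so a vinculin mask leaves that pool out.

For this to affect your comparison, the tissue must contain pY822. Both alleles in your mice encode phenylalanine at that position, which cannot accept the phosphate. Neither ventricle has such a pool to lose.

Expect the segmentation to pick out vinculin-containing adhesions. We will follow your plan, imaging both ventricles at identical settings and applying one threshold to the V9131 channel. You will receive adhesion area and background-subtracted intensity, paired by heart.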